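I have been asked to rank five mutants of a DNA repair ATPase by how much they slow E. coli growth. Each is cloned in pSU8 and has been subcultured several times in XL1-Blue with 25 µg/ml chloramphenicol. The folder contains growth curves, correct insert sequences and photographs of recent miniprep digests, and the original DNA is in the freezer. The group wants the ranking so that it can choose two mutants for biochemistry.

The ranking only means something if these plasmids differ by the intended substitutions alone, and insert sequences cannot establish that. XL1-Blue carries Tn10 and therefore IS10. When an insert burdens the cell, even 25 µg/ml chloramphenicol can select plasmids with IS10 about 50 bp before the cat start codon. Its outward-facing promoters probably improve resistance, although that mechanism is inferred. A harmful mutant might then look mild because its vector has changed.

I will start with the backbone bands in those photographs, provided the enzymes release the insert and do not cut IS10. Otherwise I will repeat the digests beside the original DNA. An affected plasmid has a normal insert and a backbone of the designed size plus 1.3 kb, so 2.3 kb becomes 3.6 kb. Both bands together mean a mixture. Each mutant needs its own check, since one substitution can change susceptibility. I will confirm suspects by PCR across the cat promoter and sequencing, looking for IS10 between 9 bp direct repeats.

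Curves from affected cultures cannot go into the ranking. To replace them, I will transform verified DNA and use about 10 µg/ml in plates and broth from the outset. That dose must suppress untransformed cells, and I will raise it only as far as that requires. All five mutants and the wild type will be regrown under the same conditions with minimal passage, ideally in a verified IS10-free host.

The evidence on dose is thin. To check it here, I can carry parallel cultures at 10 and 40 µg/ml for six days, diluting 1:1000 daily and comparing each day's miniprep with the original DNA and a stable control plasmid.

Mild selection only reduces the risk, so I will also digest DNA from the end of each growth run, watching for deletions too. I will rank the mutants using only cultures whose plasmids stayed unchanged.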